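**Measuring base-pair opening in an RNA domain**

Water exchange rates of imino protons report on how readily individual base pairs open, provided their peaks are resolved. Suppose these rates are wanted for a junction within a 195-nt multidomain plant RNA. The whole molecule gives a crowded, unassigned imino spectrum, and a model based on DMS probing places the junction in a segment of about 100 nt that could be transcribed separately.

The rates are relevant only if the segment folds natively, which modelled boundaries cannot ensure. Severed strands can mispair until further trimming removes them, and one terminal residue can stabilize distant structure.

Shorten both ends in 10-nt increments, comparing imino spectra with the parent's under matched conditions. Proceed past failures with asymmetric cuts. Wherever adjacent constructs bracket a change, test every intervening length. Measure exchange on the shortest that retains the core signals, adds none and matches by NOESY. How often RNAs are this sensitive is unknown, but the scan tests yours.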